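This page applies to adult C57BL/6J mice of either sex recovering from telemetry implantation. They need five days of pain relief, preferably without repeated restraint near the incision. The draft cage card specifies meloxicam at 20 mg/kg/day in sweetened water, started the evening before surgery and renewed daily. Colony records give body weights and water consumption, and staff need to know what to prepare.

Replace this meloxicam course with another drug or route agreed with the veterinarian. It can cause gut injury and severe illness, particularly in females.

1. Calculate 0.5^(hours of low drinking ÷ half-life) for any candidate, because mice drink mostly overnight. Meloxicam's 2.3-hour half-life leaves about a sixth after six hours without intake, so correct daily consumption still permits levels below the estimated therapeutic range. Preloading and sweetening do not prevent this.
2. Consider carprofen, whose levels are steadier by this route. Confirm that it controls implantation pain.
3. Cover surgery and early recovery separately, because drinking is then unreliable. One 5 mg/kg subcutaneous meloxicam dose provides only about six hours of estimated cover.
4. Validate new regimens in both sexes with plasma taken at lights-on and lights-off, early and late in treatment, to reveal troughs. Include stomach and small-intestine histology to find hidden injury.
5. Score treated, unoperated mice, because drug effects can resemble pain.

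The evidence is narrow, so assess lower doses and sustained-release products separately.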